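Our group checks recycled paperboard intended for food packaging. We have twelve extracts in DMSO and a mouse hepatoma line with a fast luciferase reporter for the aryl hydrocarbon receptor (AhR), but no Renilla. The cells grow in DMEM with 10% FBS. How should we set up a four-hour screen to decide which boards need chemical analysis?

Grow the cells as usual, but expose them in PBS. Fresh DMEM can activate AhR by a couple of hundredfold or more, light protection does not prevent this, and FBS dampens it inconsistently. A board with modest activity could therefore pass as clean.

That expectation rests on limited work in human carcinoma cells, so test your mouse line first. On several days, compare vehicle in PBS, pure adult human serum and your medium, each with and without 10 µM of the antagonist CH-223191. You want a low, steady signal that the antagonist hardly changes.

If PBS qualifies, rinse overnight cultures and add non-toxic extract dilutions in warm calcium- and magnesium-free PBS, holding DMSO at 0.1%. Include vehicle and a known agonist, and run everything in triplicate with and without antagonist. After four hours at 37°C, inspect attachment and lyse. Divide each signal by the mean PBS vehicle signal, and measure viability on a parallel plate.

Retest the candidates in human serum before prioritizing them, because changing the fluid can reverse their order.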